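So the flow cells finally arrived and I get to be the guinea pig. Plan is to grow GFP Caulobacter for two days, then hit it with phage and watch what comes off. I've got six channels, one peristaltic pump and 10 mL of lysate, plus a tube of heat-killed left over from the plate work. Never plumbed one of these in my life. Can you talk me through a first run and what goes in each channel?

I'd run two channels each of live phage, heat-killed lysate and medium alone. Titre the lysate and spot the heat-killed on a lawn and plain agar first, to check it's inactive and sterile. Use medium alone as your baseline, since heat-killed lysate can itself increase biofilm and make removal look bigger. That doesn't happen in every system and may not under flow, so check by comparing the two control pairs.

Plumb each line from medium bottle through pump, bubble trap and channel to waste. You need one pump lane per channel, because splitters flow unevenly. Rehearse with water to find leaks and measure flow and dead volume, then sterilise as the manufacturer directs and prime overnight. Keep the medium at running temperature, since cold medium releases bubbles that strip biofilm.

With the pump off and inlets clamped, inject about 300 µL of culture at OD600 0.1 per channel. Leave coverslip down for an hour, turn over, then run PYE at 30 °C and about 3 mL/hour for standard 1 × 4 mm channels. Two litres covers the run.

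At 48 hours, image five marked positions per channel. Inject 1 mL per channel slowly, ideally at 10^8 to 10^9 PFU/mL, with the heat-killed diluted equally and all six handled alike. Pause for 30 to 60 minutes for adsorption, restart, and image hourly for eight hours and again next morning.

Collect each outflow separately on ice for microscopy and plaque counts, because lost GFP can mean lysis or detachment. Always handle the phage channels last, as a stray drop can infect your controls.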